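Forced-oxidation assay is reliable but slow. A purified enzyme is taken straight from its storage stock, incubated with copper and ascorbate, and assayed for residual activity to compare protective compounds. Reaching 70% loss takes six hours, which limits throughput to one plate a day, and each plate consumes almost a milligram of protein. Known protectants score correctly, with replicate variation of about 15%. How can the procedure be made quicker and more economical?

My best bet is that storage additives are slowing the oxidation. Glycerol scavenges radicals, while EDTA and thiols tie up copper. Stabilisers such as ammonium sulfate may also blunt copper damage, though that needs testing for your enzyme.

1. Keep the stock cold in its storage buffer. Just before use, desalt the enzyme into chelator-free phosphate, avoiding Tris, and compare its time course with untreated stock.
2. Cut the protein five- to tenfold, or as far as the readout allows. This saves enzyme and raises the copper-to-protein ratio.
3. Try 5 to 50 µM copper with 0.5 to 2 mM fresh ascorbate at 37 °C, aiming for 70% loss in 30 to 60 minutes.
4. If it is still slow, add 0.1 to 1 mM hydrogen peroxide, though this favours peroxide scavengers.

Stop reactions with EDTA, if tolerated, plus catalase so plates can be staggered. Include unoxidised controls to catch dilution losses, and confirm that known protectants still rank correctly.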